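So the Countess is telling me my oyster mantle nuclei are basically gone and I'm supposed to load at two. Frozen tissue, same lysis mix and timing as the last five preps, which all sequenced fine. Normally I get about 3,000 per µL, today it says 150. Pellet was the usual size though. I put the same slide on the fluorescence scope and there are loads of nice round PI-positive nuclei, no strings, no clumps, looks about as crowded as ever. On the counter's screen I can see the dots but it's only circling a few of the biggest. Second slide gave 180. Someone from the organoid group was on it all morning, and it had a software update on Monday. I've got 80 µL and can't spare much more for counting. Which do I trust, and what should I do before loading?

Trust the scope. A normal pellet and a crowded field of intact nuclei say your prep is fine, and the Countess is visibly skipping most of them. Most likely the organoid user left a larger minimum size or a different profile selected, or the update reset your settings. Oyster nuclei are small enough that a slight change would exclude nearly all of them, and your second slide just repeated the error.

Put a slide you've already made back in, provided it hasn't dried. Reload your profile, or drop the minimum size to its lowest value and open up the brightness and circularity gates. Check the focus, PI channel and dilution setting too. If the dots are now circled and the count is near 3,000 per µL, you have your explanation. If they're still missed, the update may have changed the detection itself, and I wouldn't spend more than ten minutes on it.

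Either way, I'd confirm with one manual count. Mix gently, add 2 µL of nuclei to 18 µL of buffer with PI, and load 10 µL on a hemocytometer. Count the four large corner squares and multiply the average by 100 to get nuclei per µL of stock. At your usual concentration, you'll see about 30 per square. If you have no hemocytometer, photograph the existing slide and count a known area, using the 0.1 mm chamber depth (each square millimeter holds 0.1 µL) and correcting for the stain dilution.

Load from the manual count, and don't spin down or concentrate the sample. Using 150 per µL could overload the chip by up to twentyfold. Keep the stock on ice, dilute what you need to your usual loading concentration, and mix just before pipetting. You should make two o'clock comfortably.

Afterwards, save your settings as a named profile, and warn whoever looks after the counter in case the update is affecting other people's nuclei.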